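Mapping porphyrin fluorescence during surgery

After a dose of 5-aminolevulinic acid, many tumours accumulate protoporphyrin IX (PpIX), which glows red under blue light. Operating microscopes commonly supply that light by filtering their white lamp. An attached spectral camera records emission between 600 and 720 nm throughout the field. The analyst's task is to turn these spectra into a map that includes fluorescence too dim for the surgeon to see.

Most analysts first constrain the background to fall, as autofluorescence does. However, lamp light leaking through the filter reflects from tissue and can reverse that slope. The constrained fit then becomes less certain and probably underestimates dim PpIX.

Instead, fit each spectrum with nonnegative PpIX and photoproduct amplitudes plus a straight line that may rise or fall. Confirm on blanks that little residual structure remains. Draw the map with opacity max(0, 1 − h/a), where a is the PpIX amplitude and h its 99.99% confidence half-width, leaving zero-amplitude pixels transparent.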